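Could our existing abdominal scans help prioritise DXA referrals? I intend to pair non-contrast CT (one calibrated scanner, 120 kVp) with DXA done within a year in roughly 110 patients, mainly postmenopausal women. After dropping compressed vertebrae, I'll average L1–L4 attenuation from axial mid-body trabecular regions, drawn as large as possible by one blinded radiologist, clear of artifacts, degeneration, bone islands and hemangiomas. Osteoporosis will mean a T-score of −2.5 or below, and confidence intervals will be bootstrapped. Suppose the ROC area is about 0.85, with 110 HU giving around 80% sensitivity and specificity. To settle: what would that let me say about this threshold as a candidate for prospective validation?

Let's start inside the vertebra, where the beam meets mineral, red marrow and fat. One calibrated scanner at 120 kVp, without iodine, turns that mixture into a consistent number. We leave behind the cortex and posterior elements, which DXA counts along with osteophytes and aortic calcium. Those differences, and marrow fat, cause some disagreement, but it is already included in our 0.85. Bone usually changes by only a percent or two in a year, so the interval adds little.

Next we draw the region, and we might worry that its size and position will move the mean. Large mid-body regions avoid the cortex and dense endplates, and averaging up to four vertebrae smooths the rest. We would expect roughly 5 to 10 HU of rereading variation, against a spread between patients of roughly 40 HU. It would need to approach that spread to ruin discrimination. It will flip some borderline patients, but blinded drawing error tends to lower the ROC area, and our result already carries that penalty.

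Then the averages become a two-by-two table, and we leave behind everyone who never had DXA. Our patients probably have more osteoporosis than the wider CT population, so predictive values won't transfer directly. If roughly 35 have osteoporosis, the 95% intervals would be about 0.77 to 0.93 for the area, 65 to 90% for sensitivity and 70 to 88% for specificity. Choosing 110 HU from these same data would add modest optimism, which we can estimate by reselecting the cut-off within each bootstrap.

So we could say that mean L1–L4 attenuation discriminates DXA-defined osteoporosis well in this population, and that 110 HU is a reasonable candidate for prospective validation on this protocol. It would miss about one case in five, which suits prioritising referrals but not ruling out disease. We would now fix the threshold and test it in consecutive eligible patients who all receive DXA.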